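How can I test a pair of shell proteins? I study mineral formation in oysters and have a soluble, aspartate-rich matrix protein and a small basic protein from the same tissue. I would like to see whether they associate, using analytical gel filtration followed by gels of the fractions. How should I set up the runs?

Run them at 5 mM NaCl as well as your normal salt, with each protein alone, provided neither aggregates. Adenovirus C5 hexon and human lactoferrin co-elute at 5 mM but largely split at 10 mM, though your pair may differ.

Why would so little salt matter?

Salt weakens charge attraction, even without a column. Resin might sharpen the drop by stripping off lactoferrin, but that is unproven.

Basic proteins can stick to resin, so trust co-elution on gels and never a vanished peak. Compare both buffers and confirm without resin, leaving relevance in oysters as a separate question.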